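A cereal breeder would naturally assume that one freezing test ranks varieties equally well all winter. Yet newly hardened leaves predict survival poorly, while equally undamaged late-winter leaves do better, possibly because natural frosts condition their membranes. A healthy-looking sample brings its past into the assay.

Now, a problem from bacteriology.

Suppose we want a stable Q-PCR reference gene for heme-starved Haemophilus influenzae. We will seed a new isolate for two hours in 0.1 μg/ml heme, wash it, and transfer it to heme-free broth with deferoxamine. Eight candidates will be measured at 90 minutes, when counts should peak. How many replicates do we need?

Notice that we judge the cells by present appearance, although earlier living conditions leave lasting effects. The seed culture is our winter weather, and a good count is our undamaged leaf. But these cells may need a gentler past. Sensitive strains probably exhaust their heme before counts show it, so we could reject good reference genes as unstable.

In such strains, RNA can be too erratic for Q-PCR even at peak counts. So, before choosing a replicate number, count every 30 minutes to 150. Even a modest, repeatable decline puts the 90-minute sample in doubt. If you see one, try seeding at 2 μg/ml, confirm sustained viability and consistent RNA yields, and estimate your replicates from those cultures.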